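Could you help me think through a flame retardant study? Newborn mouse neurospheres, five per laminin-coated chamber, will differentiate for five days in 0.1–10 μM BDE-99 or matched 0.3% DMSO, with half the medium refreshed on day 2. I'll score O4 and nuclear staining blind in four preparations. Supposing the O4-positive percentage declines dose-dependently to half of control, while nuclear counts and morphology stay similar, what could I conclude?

Let's start with the fraction we are measuring: O4-positive cells over all nuclei. It can fall because we have fewer O4-positive cells or more of everything else. Since nuclear counts stay similar, we have a real drop in the numerator. The DMSO is matched across doses, so we can attribute that drop to BDE-99.

Now we should ask whether five days of exposure simply makes the cultures sick. To halve the percentage, indiscriminate killing won't do, because losing all cell types equally leaves the ratio unchanged. And general injury severe enough to halve one lineage would usually also show up as fewer nuclei, condensed nuclei or poorer outgrowth. We see similar counts and morphology, so general toxicity is an unlikely explanation.

We can then narrow the question to the oligodendrocyte lineage itself. These cells are usually a small minority in such cultures. If, for illustration, they make up 6% and half of them die, we lose only 3% of the nuclei, which we would not notice. So our counts cannot distinguish fewer cells becoming O4-positive from selective loss of those cells or their precursors. That leaves the mechanism open, but either route is a real effect on oligodendrocyte development.

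So we could conclude that BDE-99 dose-dependently reduces the yield of O4-positive oligodendrocyte-lineage cells from newborn mouse neurospheres, to about half of control, at nominal concentrations that cause no overt general cytotoxicity. The design supports that as it stands, and impaired differentiation is a reasonable working interpretation. If we later want to claim a differentiation block specifically, we would add Olig2 or PDGFRα and cleaved caspase-3 staining at an earlier time point and on day 5, looking for precursors that persist without extra death.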